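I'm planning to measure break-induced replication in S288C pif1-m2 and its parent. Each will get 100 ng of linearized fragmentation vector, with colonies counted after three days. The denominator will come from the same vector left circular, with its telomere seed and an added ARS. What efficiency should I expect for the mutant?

Your denominator is itself a biological response, measured in the altered cells. Whenever a manipulation depresses the reference, the quotient goes up. Prolonged treatment with some AKT inhibitors does this on blots: total AKT falls, for reasons unknown, exaggerating the phosphorylated share. Your circle is similarly exposed to genotype, so you may get a flattering efficiency that hides a defect, or no defined value.

Expect few or no pif1-m2 colonies from that circle. It needs no repair, but its seed probably hinders establishment or maintenance, and heavier plating is no dependable fix. Substitute 100 ng of a seed-free CEN/ARS plasmid with the same marker, and divide by its counts after correcting for plating. Treat the parent identically, since a different control changes the scale.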